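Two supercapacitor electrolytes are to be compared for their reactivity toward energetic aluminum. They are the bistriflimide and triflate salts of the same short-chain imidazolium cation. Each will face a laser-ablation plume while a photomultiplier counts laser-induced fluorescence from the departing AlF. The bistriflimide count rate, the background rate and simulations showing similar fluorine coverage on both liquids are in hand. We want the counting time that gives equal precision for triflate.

Write the count rate as S = KEc, where K is instrumental, E is exposure and c is yield per unit exposure. The signal ratio is then r = (E/E₀)(c/c₀), with zero marking bistriflimide. Exposure scaling assumes c ≈ c₀, but these can differ over tenfold even between CF₃-bearing anions. Hence r must be measured for each anion.

With background rate B, signal-to-noise is St/√[(S+B)t]. Equal precision requires t/t₀ = 1/r for negligible background, or 1/r² for dominant background. Triflate's r of 0.07–0.10 gives roughly 10–14 or 100–200. That range reflects one apparatus, so verify it locally.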